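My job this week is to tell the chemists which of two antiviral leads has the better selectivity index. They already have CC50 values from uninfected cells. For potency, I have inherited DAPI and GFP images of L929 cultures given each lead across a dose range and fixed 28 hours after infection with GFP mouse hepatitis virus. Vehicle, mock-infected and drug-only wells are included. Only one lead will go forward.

Most people would fit percent green against dose and divide CC50 by the resulting EC50. But 28 hours is probably past peak fluorescence, and dying syncytia can sit on the plate without GFP. I would be counting their nuclei as healthy, probably most often in vehicle wells. That could distort the two EC50s unequally, and total cell counts might not warn me.

So I need to recognise fusion from DAPI itself. I will retain large clumps, merge near neighbours and filter by size, tuning against syncytia I outline myself. Equally crowded mock wells should give almost none, and drug-only wells will expose unrelated clumping.

My infection score will be the proportion of nuclei in either a cluster or a green region, each counted once. I will fit 100 × (vehicle − treated) / (vehicle − mock) using same-plate means, then calculate CC50 / EC50.

The chemists will also get GFP area, syncytium count and area, and cell number. I cannot predict the size of the correction, so I will measure the dark share at each dose. Extensive detachment would mean repeating with earlier fixation.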